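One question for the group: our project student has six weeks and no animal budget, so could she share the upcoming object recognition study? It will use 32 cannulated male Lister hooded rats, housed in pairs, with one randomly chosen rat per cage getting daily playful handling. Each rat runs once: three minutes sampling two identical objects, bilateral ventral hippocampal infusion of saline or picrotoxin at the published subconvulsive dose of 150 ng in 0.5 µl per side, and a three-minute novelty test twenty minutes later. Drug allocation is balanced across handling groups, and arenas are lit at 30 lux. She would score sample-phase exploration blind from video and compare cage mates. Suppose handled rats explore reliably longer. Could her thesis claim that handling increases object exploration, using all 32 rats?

The natural worry is that half the rats get picrotoxin, so let's see whether it can reach her measurement. A rat is handled or not, enters the arena, samples the objects, and only then receives its infusion. Her three minutes are over before the drug goes in. Because each rat runs once, we have no earlier dose or test to carry over either. We therefore have no reason to discard the picrotoxin animals. Cannulation and the dim lighting apply to both groups, so neither explains a difference between them.

Back in the home cage, could the handling affect the partner too? It might, through play or disturbance. A shared benefit would shrink the difference, and we have no particular reason to think the partners' exploration is being suppressed. Random choice within each cage gives us a causal comparison with cage mates who didn't receive playful handling. It also means we have 16 matched pairs, which her comparison of cage mates respects.

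When the rats are carried to the arena, the handled ones may be less unsettled, or more active, and so spend longer at the objects. Would that undo the claim? Those would be ways in which handling increases exploration. They would matter if she claimed greater curiosity or better memory, but she is claiming the behavior she measured. The sample phase lasts a fixed three minutes, rather than ending at an exploration criterion, so exploration time is free to differ. Both objects are identical, and blind video scoring keeps her expectations out of the numbers. Sharing the recordings also changes nothing for the main study.

So yes, we can be confident that she can share the study and use all 32 rats, analyzed as 16 pairs. Given a reliable difference, her thesis can say that playful handling increased sample-phase object exploration in these rats relative to their cage mates.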